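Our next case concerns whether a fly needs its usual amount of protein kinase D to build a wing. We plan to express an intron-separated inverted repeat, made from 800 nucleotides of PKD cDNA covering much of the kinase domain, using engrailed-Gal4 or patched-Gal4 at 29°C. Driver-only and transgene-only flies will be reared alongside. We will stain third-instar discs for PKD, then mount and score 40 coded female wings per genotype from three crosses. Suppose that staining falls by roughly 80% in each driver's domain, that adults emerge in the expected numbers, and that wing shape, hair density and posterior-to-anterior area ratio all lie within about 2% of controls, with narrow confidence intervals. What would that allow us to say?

An 800-nucleotide hairpin covering a conserved kinase domain could also silence related kinases, and had we seen deformed wings, we would need to ask which gene was responsible. Here, however, the wings are normal. For off-target silencing to mislead us, it would have to cancel a PKD defect almost exactly, in shape, hair density and area alike, which is very unlikely. The staining shows that the intended target was depleted, and the expected numbers of adults tell us that we are not scoring a few lucky survivors. The area ratio is especially informative with engrailed-Gal4, because the anterior compartment provides a reference within each wing.

We can therefore say that the fly does not need its usual amount of PKD in these regions to build a wing of normal shape, proportions and hair density. Roughly a fifth of the normal level, as judged in third-instar discs, is enough under these conditions. Whether a wing can be built with no PKD at all is a separate question, for which we would use null clones.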